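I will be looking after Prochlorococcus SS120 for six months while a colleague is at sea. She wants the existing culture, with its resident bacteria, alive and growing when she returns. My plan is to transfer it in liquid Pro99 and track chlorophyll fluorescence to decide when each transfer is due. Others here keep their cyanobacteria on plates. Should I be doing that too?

Your liquid plan is right. The choice of plating method matters when you need a pure clone from a mixed culture. Pour-plate colonies often keep their bacterial companions, and certain strains can be freed of them on filters over helper-containing agar. You have been asked to maintain the culture as it stands, so there is nothing to remove. SS120 also fails on those filters and grows poorly in agar.

Keep your colleague's temperature, low light level and seawater source. Use clean, sterile tubes and read fluorescence at a consistent time of day. Transfer into fresh Pro99 at her usual dilution while the cells are still growing exponentially, before the signal levels off.

Run at least two tubes in parallel, preferably on staggered schedules, and hold on to each parent until its daughter is clearly growing. Try any new batch of medium on a spare tube first, and log the dates and readings so that a slowdown is easy to see.

Keep SS120 in liquid for the whole six months.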